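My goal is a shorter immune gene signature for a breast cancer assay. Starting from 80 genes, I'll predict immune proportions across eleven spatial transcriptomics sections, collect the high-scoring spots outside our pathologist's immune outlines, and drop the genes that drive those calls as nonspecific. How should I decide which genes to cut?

Get those spots regraded blind before cutting anything. Breast cancer outlines can omit whole infiltrates, so correct calls look false and you risk discarding good immune genes.

Keep outlined spots positive. Mix unmarked spots scoring above Q3 + 1.5 × IQR with equally many random same-slide spots, plus outlined ones. Have a second pathologist grade infiltration 1–3 on 100 × 100 micron H&E crops, without groups, scores or outlines. Test whether candidates exceed random spots by one-sided Wilcoxon rank-sum. Then build your list of suspect genes from the candidates graded low.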